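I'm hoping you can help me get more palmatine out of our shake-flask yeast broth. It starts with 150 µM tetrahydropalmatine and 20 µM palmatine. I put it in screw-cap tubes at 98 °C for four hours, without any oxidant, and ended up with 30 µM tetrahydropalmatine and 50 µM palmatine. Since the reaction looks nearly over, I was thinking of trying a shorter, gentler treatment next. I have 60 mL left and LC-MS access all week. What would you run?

The substrate peak records only the first chemical step, whereas palmatine appears only after four electrons have been removed. Your reaction may therefore be far from over. Of the 120 µM consumed, 30 µM has become product, and much of the other 90 µM is probably partly oxidized and still on its way. I would heat much longer, since going from four to 36 hours can roughly quadruple the palmatine formed.

1. Dispense enough capped tubes for triplicates at 0, 4, 12, 24, 36 and 48 hours, all with the same air headspace. Assay the unheated set for starting substrate, S0, and starting palmatine, P0, and put the rest at 98 °C.

2. Make your standards reach the theoretical maximum, S0 + P0, which is about 170 µM. If you work in mg/L, use 0.99 × S0 + P0.

3. From each time's molar substrate S and product P, calculate consumption as 1 − S/S0, net yield as (P − P0)/S0 and unaccounted material as S0 − S − (P − P0). Subtracting P0 matters, because your present 20% yield would otherwise read as 33%.

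4. Let palmatine decide the endpoint. Stop when samples many hours apart show no rise beyond replicate error, and extend the series if it is still climbing. One extra hour can hide a slow increase. Write off the missing material only after product has leveled off or fallen.

5. Test the explanation, which is an inference. Late palmatine gains that exceed substrate losses over the same interval indicate a reservoir of intermediates. You can also look for dihydro species at m/z 354.

Budget about 36 hours, although that is not a proven optimum. Your net yield could be anywhere from about a third to 80%, and why broths differ is untested. Repeat the series if you change the vessel, aeration, medium or temperature.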